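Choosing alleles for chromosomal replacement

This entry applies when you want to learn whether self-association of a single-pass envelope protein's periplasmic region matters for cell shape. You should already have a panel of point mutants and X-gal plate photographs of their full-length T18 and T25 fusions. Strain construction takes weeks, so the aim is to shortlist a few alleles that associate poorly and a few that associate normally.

1. Treat blue full-length mutants as unclassified. Anchored fusions can remain strongly positive despite real defects, putting impaired alleles in your normal group.
2. Reclone the whole periplasmic region without the tail, transmembrane helix, or any signal peptide. This is the decisive step, because it moves the domain into the cytoplasm, away from membrane crowding and periplasmic partners.
3. Attach T18 and T25 at the N-terminus and mutate both, so that each pair represents a mutant homodimer.
4. Require a strong wild-type signal over empty vectors, since otherwise pale mutants mean nothing. If this fails, or folding needs periplasmic disulfides or cofactors, classify by full-length crosslinking.
5. Shortlist from the isolated-domain plates, even where the original photographs disagree. Immunoblot pale candidates, because degradation also removes color.
6. Crosslink representatives of both groups as full-length proteins in cells, because the evidence for this approach is narrow and qualitative.
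7. Build the strains and measure shape separately, since weaker association can accompany either activation or inactivation.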